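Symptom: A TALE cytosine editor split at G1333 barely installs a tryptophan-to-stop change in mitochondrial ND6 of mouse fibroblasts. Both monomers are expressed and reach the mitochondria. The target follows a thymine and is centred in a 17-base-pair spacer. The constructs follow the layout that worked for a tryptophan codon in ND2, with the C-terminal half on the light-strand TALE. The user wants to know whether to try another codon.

Swap the halves first, because their orientation influences which strand is edited. G1333-C belongs on the TALE recognizing the strand opposite the target cytosine. ND6 has a heavy-strand coding sequence, so this cytosine lies on the light strand. Put G1333-C on the heavy-strand TALE and G1333-N on the light-strand TALE. Evidence for light-strand targets is thin, so sequence both arrangements after a week.

If genome-wide off-target editing is high, lower expression with a 3′ hammerhead ribozyme, T2A linkage or both to approach background, then recheck on-target editing.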